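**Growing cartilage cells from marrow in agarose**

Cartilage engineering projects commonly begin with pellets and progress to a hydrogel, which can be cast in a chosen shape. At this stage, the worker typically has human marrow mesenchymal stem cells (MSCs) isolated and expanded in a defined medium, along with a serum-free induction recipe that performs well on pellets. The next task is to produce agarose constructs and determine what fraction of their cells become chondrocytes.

Keep 5% defined expansion medium in the culture throughout induction. Withdrawing it completely seems natural, but these MSCs can then die in agarose by about the tenth day, perhaps because they lack neighbors and attachment. Pellets and embedded chondrocytes need no such help, so their health is no assurance. SPE-IV provides protection while still permitting differentiation. Its active ingredient is unidentified, and albumin-containing ITS+ is not an established substitute.

1. Supplement high-glucose DMEM with **5% SPE-IV**, 1% insulin-transferrin-selenium, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.
2. Suspend first-passage cells at 9 million/mL in 2% low-melting agarose. Cast 100 µL disks and place them in 24-well plates, reserving several for medium without SPE-IV.
3. Feed on each of the first three days, and every two to four days thereafter.
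4. At about day 10, compare the two conditions by live/dead staining of undigested disks.
5. At day 21, release the cells with 500 µL of 100 U/mL agarase per disk for one hour at 37°C.
6. Label with a fixable viability dye and then for surface integrin α10. Fix, permeabilize, stain for procollagen IIB and analyze by flow cytometry.

Express conversion as the IIB-positive share of live cells. Integrin α10 alone gives an underestimate, while total type II collagen includes the nonchondrogenic IIA form. Collagen may still be wholly intracellular, so a lack of matrix does not establish failure. Roughly half the released cells may be dead, possibly from handling, which is why survival is assessed within the gel.

Support for the supplement is limited to one laboratory and one dose, and the size of the benefit is uncertain. With another expansion medium, titrate around 5% and assess both viability and conversion. Other gels and long-term matrix output remain untested, and MSCs from other tissues need separate validation.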